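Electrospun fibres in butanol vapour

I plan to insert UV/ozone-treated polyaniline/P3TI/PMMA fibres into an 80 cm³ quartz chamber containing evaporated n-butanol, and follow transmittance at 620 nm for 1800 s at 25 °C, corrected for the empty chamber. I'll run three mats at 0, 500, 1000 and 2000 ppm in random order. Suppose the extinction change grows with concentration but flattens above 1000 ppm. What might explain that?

I would first ask whether anything other than the fibres could produce that curve. Butanol has no electronic absorption at 620 nm, and its vibrational overtones are far too weak to register at these concentrations over a few centimetres. Any vapour absorption would also be nearly linear with concentration. Drift could matter if it were comparable to your signal, but it would have to follow concentration across three mats run in random order, and escape the zero-vapour runs. Neither is a credible source of a reproducible plateau.

The other possibility is that the vapour concentration itself stops rising. Butanol saturates air at roughly 8,000 to 9,000 ppm at 25 °C, so your highest level is only about a quarter of saturation. It requires roughly 0.6 µL of liquid in 80 cm³, which should evaporate completely. The walls and mat can take up some of so small a dose, but a proportional loss would only rescale the concentration axis, and a fixed loss would hurt the lowest dose most. To create a plateau, nearly all the extra butanol above 1000 ppm would have to disappear, which is unlikely in a sealed chamber at uniform temperature.

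The likeliest explanation is therefore that the fibres' response is saturating. UV/ozone treatment creates polar oxygen-containing groups which, along with polyaniline's nitrogen sites, can hydrogen-bond butanol. Filling these sites and the accessible free volume in the PMMA changes the fibres' refractive index, dimensions and possibly absorption. Once most are occupied, additional vapour changes the extinction less, giving a Langmuir-like curve. Your time traces will show whether this is an equilibrium plateau or only the response reached by 1800 s, although the curve alone will not identify the sites involved. I would treat the region below about 1000 ppm as the useful sensing range.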